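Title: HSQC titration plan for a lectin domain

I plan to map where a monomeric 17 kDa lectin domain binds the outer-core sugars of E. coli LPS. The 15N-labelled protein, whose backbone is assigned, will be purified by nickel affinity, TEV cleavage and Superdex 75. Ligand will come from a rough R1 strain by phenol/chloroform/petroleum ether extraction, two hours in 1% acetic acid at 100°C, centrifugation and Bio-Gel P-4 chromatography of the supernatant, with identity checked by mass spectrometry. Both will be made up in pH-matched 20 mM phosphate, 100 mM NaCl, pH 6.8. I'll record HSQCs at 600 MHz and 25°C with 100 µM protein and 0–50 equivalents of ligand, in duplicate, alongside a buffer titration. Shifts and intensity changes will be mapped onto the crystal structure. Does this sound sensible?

Whether this titration can locate the site depends first on occupancy. Fifty equivalents over 100 µM protein gives 5 mM ligand, while lectins commonly bind oligosaccharides with dissociation constants between tens of micromolar and a few millimolar. Rough final occupancies are 98% for a constant of 100 µM, 83% for 1 mM and 50% for 5 mM. Even the last should give mappable shifts, although the affinity would be poorly defined.

Supply also looks manageable. At roughly 1.8 kDa, the core oligosaccharide needed for a 0.5 mL endpoint weighs about 4.5 mg, or 9 mg in duplicate. That calls for several tens of milligrams of LPS, an ordinary scale for this extraction.

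The hydrolysis could matter if it destroyed the epitope, but the rates favour the plan. The Kdo linkage to lipid A breaks far faster in dilute acetic acid than the hexose linkages of the R1 outer core. Side-chain Kdo and some labile phosphate substituents may be lost, and the reducing end may become heterogeneous, but these changes lie away from the sugars of interest. Removing lipid A also removes the cause of large aggregates that would broaden protein signals. Centrifugation and P-4 chromatography should separate the product from residual LPS and small fragments, with mass spectrometry confirming its composition.

Millimolar acidic sugar could shift the pH of 20 mM phosphate, but both solutions are already matched. Its counterions add modestly to the ionic strength of a sample containing 100 mM salt, and the buffer titration covers dilution and ageing. The complex, at about 19 kDa, should give sharp spectra at 600 MHz, while any intermediate exchange will appear in the intensity analysis. Phosphate would be awkward for a calcium-dependent lectin, but nothing stated suggests that requirement.

None of these risks appears large enough to warrant a change, so the titration should go ahead as planned. Confidence is fairly high that it will identify the binding surface, provided the domain recognises the R1 outer core.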